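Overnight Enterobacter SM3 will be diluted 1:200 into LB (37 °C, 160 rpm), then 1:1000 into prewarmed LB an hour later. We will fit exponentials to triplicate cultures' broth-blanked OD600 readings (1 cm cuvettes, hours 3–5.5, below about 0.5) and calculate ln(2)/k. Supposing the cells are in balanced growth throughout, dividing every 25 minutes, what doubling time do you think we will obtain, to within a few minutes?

If the calculated doubling time were wrong despite clean blanks and agreeing triplicates, the cause would have to be shared by every culture. Balanced growth excludes lag, nutrient shifts and changing average cell size, leaving the conversion of biomass into optical density as the main suspect.

At high turbidity, multiple scattering makes OD rise less than proportionally with concentration, which lengthens the apparent doubling time while leaving a convincing curve. The 150-minute window contains six doublings, or a 64-fold increase. To return 30 minutes, the readings would have to show only five doublings, meaning that the last reading was about half its proportional value. Below OD 0.5 in a 1 cm cuvette, a rough shortfall of 5–10% at the top is more realistic. A 10% shortfall removes only 0.15 of a doubling, giving about 25.6 minutes from the endpoints. A direct exponential fit weights the high readings more heavily and might give 26–27 minutes.

The other possibility is a shared blank offset at the low end. An overnight culture at roughly OD 3–5, diluted 200,000-fold overall and allowed the intervening hour of growth, would reach roughly 0.01–0.02 three hours after the second dilution. An offset of 0.002 would change that first reading by 10–20%, shifting the estimate by about a minute at most. The same arithmetic puts OD 0.5 at around five hours, so the cutoff may remove the last reading or two, but about five doublings would remain.

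Neither effect is likely to be large enough to change the answer at the requested precision. The measured doubling time should be about 25 minutes, possibly a minute or two longer.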